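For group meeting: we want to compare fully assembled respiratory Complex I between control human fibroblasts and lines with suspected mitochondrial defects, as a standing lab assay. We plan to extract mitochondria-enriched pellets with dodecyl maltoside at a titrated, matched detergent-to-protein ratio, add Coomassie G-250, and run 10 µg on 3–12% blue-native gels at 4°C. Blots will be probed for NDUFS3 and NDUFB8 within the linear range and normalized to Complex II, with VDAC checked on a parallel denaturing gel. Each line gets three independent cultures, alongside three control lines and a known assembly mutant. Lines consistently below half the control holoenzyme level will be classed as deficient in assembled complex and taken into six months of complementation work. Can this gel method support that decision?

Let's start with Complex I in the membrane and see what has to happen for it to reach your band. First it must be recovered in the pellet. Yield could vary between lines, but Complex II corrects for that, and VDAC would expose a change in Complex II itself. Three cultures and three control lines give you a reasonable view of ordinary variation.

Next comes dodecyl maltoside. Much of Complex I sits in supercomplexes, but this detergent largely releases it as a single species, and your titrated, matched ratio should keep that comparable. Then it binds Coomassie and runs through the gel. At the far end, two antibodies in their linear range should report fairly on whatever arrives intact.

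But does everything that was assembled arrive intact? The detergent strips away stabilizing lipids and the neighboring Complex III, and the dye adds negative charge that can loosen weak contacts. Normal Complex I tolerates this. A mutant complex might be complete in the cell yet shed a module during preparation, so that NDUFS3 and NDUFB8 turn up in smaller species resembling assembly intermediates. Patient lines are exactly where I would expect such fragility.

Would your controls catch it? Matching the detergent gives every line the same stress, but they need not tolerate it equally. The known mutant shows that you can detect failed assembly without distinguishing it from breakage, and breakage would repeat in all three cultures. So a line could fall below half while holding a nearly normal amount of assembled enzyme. Before adding work, though, I should ask whether you would regret having picked such a line. Your three control lines meet the same detergent and dye, and normal Complex I comes through both intact. For a patient line to lose more than half its holoenzyme in culture after culture, something about its complex has to be abnormal. Whether it is never finished or is finished but unstable, you have a reproducible defect with a clear readout for rescue, and complementation is how you would find the gene responsible. You would take that line forward either way.

The hit you would regret is one created by handling, and your design already guards against that. Titrating and matching the detergent keeps one sample from being treated more harshly than another. Independent cultures expose a bad preparation, two antibodies cover a poorly accessible epitope, and VDAC tells you if Complex II has shifted. The known mutant confirms that the gel can show a true deficit.

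So yes, this method can carry the decision. Run the blue-native gels as you describe, and begin complementation on the lines that stay below half the control level.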